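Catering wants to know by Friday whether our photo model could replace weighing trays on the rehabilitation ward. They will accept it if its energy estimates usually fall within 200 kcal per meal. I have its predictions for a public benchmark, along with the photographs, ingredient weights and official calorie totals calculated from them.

My answer depends on the agreement limits, which a few mistyped ingredient weights could widen severalfold. So before opening the predictions, I'll look for impossible totals, compare ingredients with normal portions, and check that they add up. I'll view flagged meals, fix only independently evidenced mistakes, recompute calories, and log changes and irreparable exclusions. Real feasts stay. Then I'll report mean absolute error and limits (mean difference ± 1.96 SD) against both official and corrected labels, with counts. Catering should judge by the corrected limits, or we might reject a usable model over typos.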